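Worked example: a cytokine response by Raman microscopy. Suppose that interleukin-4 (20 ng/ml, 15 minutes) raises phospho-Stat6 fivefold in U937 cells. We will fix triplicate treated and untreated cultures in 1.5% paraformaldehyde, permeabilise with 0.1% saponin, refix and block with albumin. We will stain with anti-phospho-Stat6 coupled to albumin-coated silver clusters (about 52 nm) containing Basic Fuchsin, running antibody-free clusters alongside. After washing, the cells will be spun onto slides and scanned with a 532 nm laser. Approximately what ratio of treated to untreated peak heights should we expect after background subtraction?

Imagine that the slides come back with low antibody-free background, tight triplicates and no response to interleukin-4. Those controls would have shown that the clusters wash away, but not that they ever reached phospho-Stat6. The step they cannot see is permeabilisation.

Saponin makes cholesterol-dependent openings, roughly ten nanometres across, which admit ordinary antibodies. Your clusters are about five times wider, and refixing will not enlarge the openings. Much of the activated Stat6 will also be nuclear by 15 minutes, behind a cholesterol-poor envelope that saponin opens badly and whose pores will not passively admit such particles. Preserving the fivefold difference requires target-bound clusters to outnumber those stuck nonspecifically, which is unlikely if entry is largely confined to damaged cells.

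The epitope is a second obstacle. In Stat dimers, the phosphotyrosine is held by the partner's SH2 domain, and good staining generally needs alcohol to expose it. Saponin does not do that job. Crowding between bulky labels could also compress the ratio, but hardly matters when so few reach an available target.

I would therefore expect a ratio near one, or an erratic ratio of two near-zero values after subtraction, despite the real fivefold response. Replace saponin with cold methanol or 70% ethanol after fixation. Confirm the response by flow cytometry with fluorescently labelled antibody, then check in those same preparations that the clusters enter the cells and report a similar increase.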